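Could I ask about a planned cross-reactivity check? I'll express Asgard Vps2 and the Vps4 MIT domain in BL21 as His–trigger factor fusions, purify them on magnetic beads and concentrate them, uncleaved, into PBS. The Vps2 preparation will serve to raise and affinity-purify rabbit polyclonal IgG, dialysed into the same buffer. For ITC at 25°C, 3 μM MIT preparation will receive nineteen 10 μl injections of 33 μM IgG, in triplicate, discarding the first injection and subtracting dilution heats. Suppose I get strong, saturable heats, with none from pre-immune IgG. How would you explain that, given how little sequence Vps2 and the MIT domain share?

With so little shared sequence, I'd first ask what else the two preparations have in common. Since neither is cleaved, both carry the whole His–trigger factor tag. That is roughly 50 kDa of bacterial protein, larger than either Vps2 or the MIT domain, and the rabbit will almost certainly make plenty of antibodies against it. Affinity purification on the same Vps2 fusion will retain those antibodies along with the ones you want. You would then be titrating them into a cell containing their own antigen.

Would there be enough to saturate? Assuming a cell of about 1.4 ml, you have roughly 4 nmol of fusion and will inject about 6 nmol of IgG, each with two binding sites. If a substantial share recognises the tag, strong heats that taper off are quite plausible, although a polyclonal mixture won't give a single meaningful affinity.

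Could the fusion partners be sticking to trigger factor, since it is a chaperone? Perhaps, but they are already together before the titration starts, and general stickiness towards IgG should also appear with the pre-immune sample. That control can't expose anti-tag binding, however, because those antibodies only arise after immunisation. Replicates and dilution subtraction won't expose it either.

I'd titrate the IgG into His–trigger factor alone, then deplete it on immobilised tag until that signal disappears. Test the depleted IgG against cleaved, repurified MIT domain, with tag-free Vps2 as the positive control. Only binding that survives this would give you a reason to consider a shared epitope.

So I would explain the heats as antibodies binding the His–trigger factor tag present on both proteins. They would not be evidence of cross-reactivity between Vps2 and the MIT domain.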